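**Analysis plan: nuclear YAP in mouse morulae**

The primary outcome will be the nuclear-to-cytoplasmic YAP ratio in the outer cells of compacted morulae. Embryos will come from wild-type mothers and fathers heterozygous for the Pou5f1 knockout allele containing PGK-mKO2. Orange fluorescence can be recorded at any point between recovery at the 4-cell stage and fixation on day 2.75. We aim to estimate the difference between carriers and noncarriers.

Groups will be assigned at day 2.75. Paternal PGK-mKO2 in this mouse line is weak until the 8-cell stage, so scoring at recovery would count carriers as controls and dilute the difference. Sorting compacted morulae is workable, but its completeness remains to be confirmed. Pilot embryos will therefore be imaged individually at fixed settings, scored bright or dark at day 2.75, and then genotyped by PCR. If scores and genotypes agree, dark morulae will serve as controls. If they disagree, every study embryo will be assigned by its own PCR result.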